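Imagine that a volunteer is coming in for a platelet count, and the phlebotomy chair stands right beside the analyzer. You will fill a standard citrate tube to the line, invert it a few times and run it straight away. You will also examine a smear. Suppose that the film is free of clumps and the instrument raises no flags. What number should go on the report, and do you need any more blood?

Platelets in citrate clump when the tube is kept moving, and three hours of gentle rotation takes about 30% off the count. Even standing still for that long costs about 15%. That is why a low result from an agitated tube calls for a fresh sample. But look at our volunteer's tube. It goes from arm to analyzer with no wait and no mixer, exactly as citrate should. You need only allow for the liquid anticoagulant. Multiply the count by 1.1, report it, and let the volunteer go home.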